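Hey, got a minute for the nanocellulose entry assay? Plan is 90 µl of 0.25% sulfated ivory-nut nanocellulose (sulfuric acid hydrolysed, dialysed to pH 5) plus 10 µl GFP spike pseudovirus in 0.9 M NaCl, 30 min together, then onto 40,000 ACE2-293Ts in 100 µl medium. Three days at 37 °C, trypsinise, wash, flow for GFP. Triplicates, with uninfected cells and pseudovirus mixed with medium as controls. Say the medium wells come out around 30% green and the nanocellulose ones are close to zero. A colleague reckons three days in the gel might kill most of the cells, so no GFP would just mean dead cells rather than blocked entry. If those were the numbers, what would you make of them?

Your colleague's explanation needs nearly all the cells to die or stop expressing protein. You'll have only about 0.11% cellulose in the well, a soft, watery material that nutrients cross readily and cells generally tolerate. Also, flow reports the green fraction of gated cells, so losing half would still leave plenty of green survivors. Wholesale death would show up as debris and very few intact events.

The pH and salt deserve a look, but dialysis removes the free acid, and half an hour near pH 5 is unlikely to abolish spike infectivity before the medium neutralises it. Your virus addition gives about 90 mM NaCl in the premix, which is harmless, although enough to aggregate or gel sulfated nanocellulose. That could trap virions or keep them off the cells, which would be a way of preventing entry.

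With ordinary cell counts and scatter, I'd read 30% falling to nearly zero as real, strong inhibition of pseudovirus infection, most likely through capture before the virus reaches the cells. A viability dye at harvest would answer your colleague cheaply. I wouldn't claim spike-specific binding from these numbers, since physical trapping would give the same result.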